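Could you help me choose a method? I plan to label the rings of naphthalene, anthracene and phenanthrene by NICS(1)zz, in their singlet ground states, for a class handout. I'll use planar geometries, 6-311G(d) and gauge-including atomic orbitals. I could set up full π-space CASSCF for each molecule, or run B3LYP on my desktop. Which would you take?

People often worry about the magnetic gauge origin, but your gauge-including orbitals remove that dependence.

Either choice rests your labels on one method, whose bias no rerun will expose. Vesicle fusion assays can similarly replicate well and still change when the fluorescent probes trade places. For that to spoil a label, the method's error must be comparable to the ring's distance from zero. This happens in small acene triplets, where UB3LYP runs about 10–30 ppm too positive despite clean spin, and CASSCF or a UHF comparison is needed.

Your molecules, though, are in closed-shell ground states. These are well described by a single determinant, their rings are clearly aromatic, and B3LYP is a standard, dependable way to show it. Take the desktop route. Run ordinary restricted B3LYP, read −σzz at 1 Å above each ring centre, and label the clearly negative rings aromatic.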